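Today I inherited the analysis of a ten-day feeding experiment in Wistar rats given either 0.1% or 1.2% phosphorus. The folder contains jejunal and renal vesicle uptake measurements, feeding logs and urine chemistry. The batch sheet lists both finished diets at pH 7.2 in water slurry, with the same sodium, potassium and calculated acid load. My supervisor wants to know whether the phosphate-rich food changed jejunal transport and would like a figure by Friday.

My worry with such experiments is that phosphate added solely as a dihydrogen salt acidifies the food, which a sodium control misses. That might explain some reported rises in intestinal uptake, although the evidence is limited and labs differ. The check is to compare the finished diets, and the batch sheet shows that these already agree in pH, acid load and cations. No reformulation or extra group is needed. I will compare jejunal uptake as usual, treating each independent preparation as a replicate, and report any difference as a response to dietary phosphate.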